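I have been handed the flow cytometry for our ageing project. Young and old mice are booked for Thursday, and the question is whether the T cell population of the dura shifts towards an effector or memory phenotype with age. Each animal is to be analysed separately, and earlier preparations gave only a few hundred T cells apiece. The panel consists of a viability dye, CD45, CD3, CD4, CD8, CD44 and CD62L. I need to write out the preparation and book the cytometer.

With so few cells, I should think about where I might lose them. The dura has a reported problem in cytokine assays, where cells that are digested out and then stimulated for hours survive poorly. For such an assay I would stimulate the tissue in one piece before digesting it.

Every antibody on this panel, however, recognises a surface protein that the cells already carry. Nothing has to be induced, so there is no stimulation for them to survive. Adding PMA and ionomycin would actually spoil the measurement, since activated cells shed CD62L. I will go straight to digestion as usual.

1. I will perfuse the mice to reduce blood contamination and peel each dura from its skullcap in ice-cold PBS, alternating young and old animals so that waiting times are balanced.
2. Each dura will go into 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C.
3. I will vortex the tubes, pipette firmly and put the contents through a 70 µm filter.
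4. After two washes in cold PBS, I will move the cells to a V-bottom plate.
5. I will apply the viability dye, block Fc receptors, stain with the surface antibodies in the cold and wash again.
6. I will add counting beads and acquire as much of each sample as possible, gating on live, single CD45+ CD3+ cells before separating CD4 from CD8.

For each mouse I will report the CD44-high, CD62L-low fraction alongside its event count. The counting standard error is √(p(1−p)/n) for a fraction p among n cells, so 50% of 100 cells carries about five percentage points. As there is no culture period, I can book the cytometer for early Thursday afternoon.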